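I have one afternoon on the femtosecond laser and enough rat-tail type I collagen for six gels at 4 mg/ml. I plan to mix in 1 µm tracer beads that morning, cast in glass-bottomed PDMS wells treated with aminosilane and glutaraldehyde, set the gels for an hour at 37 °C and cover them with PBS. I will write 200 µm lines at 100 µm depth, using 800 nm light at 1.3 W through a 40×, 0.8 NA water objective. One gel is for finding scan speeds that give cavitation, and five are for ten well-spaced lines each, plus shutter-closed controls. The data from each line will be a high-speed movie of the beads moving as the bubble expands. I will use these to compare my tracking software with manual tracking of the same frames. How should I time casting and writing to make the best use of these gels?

If I cast everything in the morning, the last gel will have sat in PBS several hours longer than the first. Collagen can keep maturing after it sets, and cooling on the stage may shift its stiffness, so late bubbles could expand a little differently from early ones. That would matter if I were comparing mechanics between gels. But the software and the manual tracking get exactly the same frames, so gel age, temperature and bubble size are shared within every comparison. Some variation just gives me a wider range of motion to test.

Could waiting cost me usable movies? At 4 mg/ml, an hour at 37 °C should give a well-set gel, and PBS will prevent drying. The 1 µm beads should settle little in the minutes before the network forms, and most should then be held in place. The aminosilane and glutaraldehyde anchor the collagen, so lifting is unlikely, and the shutter-closed movies will show any background drift or bead jiggle.

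The scan speeds found on the first gel also need to carry over to the other five. Cavitation depends mainly on the energy delivered at the focus, and the depth, objective, power and collagen mix stay the same. I don't expect a few hours of ageing to move the threshold much. Damage from one line could alter the next, but the lines are well spaced, and both tracking methods would see any such effect anyway.

Staggering the casts would even out gel age, which this comparison doesn't need. It would also mean either holding neutralised collagen on ice or making several tiny mixes while I should be using the laser.

I'm confident the simple schedule is the best one. I'll cast all six from one mix that morning, set them for the hour and leave them under PBS, ready before the session begins. Then I'll find the speeds on the first gel and write the other five one after another.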